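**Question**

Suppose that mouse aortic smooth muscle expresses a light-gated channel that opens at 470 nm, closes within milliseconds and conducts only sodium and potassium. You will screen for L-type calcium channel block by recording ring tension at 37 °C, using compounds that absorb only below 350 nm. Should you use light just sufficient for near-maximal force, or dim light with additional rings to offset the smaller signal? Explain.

**Model answer**

Photodegradation is the obvious concern, but these compounds do not absorb blue light.

More relevant is that one pathway is inhibited while only its downstream effect is scored. Inhibition is underestimated whenever a second pathway can deliver that effect. With ChR2, for example, brightly lit arteries contract almost fully despite L-type block, apparently on calcium admitted by the opsin, and their cells alkalinize, possibly because it also conducts protons. ChR2 users must compare light-response curves with and without a saturating blocker, and stay where it abolishes contraction.

Those proposed mechanisms require a pore that passes calcium or protons, and this one passes neither. Like high KCl, it depolarizes the cell and leaves calcium entry to native pathways. Dimming would sacrifice signal to avoid a bypass that is absent. Use the near-maximal setting, and compare each compound with vehicle as usual.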